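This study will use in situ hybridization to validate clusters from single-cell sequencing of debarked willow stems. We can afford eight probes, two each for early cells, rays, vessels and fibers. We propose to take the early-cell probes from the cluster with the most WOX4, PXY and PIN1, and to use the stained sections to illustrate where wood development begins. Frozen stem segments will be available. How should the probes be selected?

A cluster carries a whole transcriptome, which offers evidence of identity beyond three markers. In poplar, cells labeled early by these markers may be rays, reversing the inferred lineage. Laboratories have had mixed results, so we will check willow before ordering probes. One possible explanation is that rays express the markers too, in which case staining for them could mislead us as well.

First, we will rank all clusters for photosynthesis, meristem-initiation and ANT expression. If the proposed early cluster is high only for photosynthesis, its probes become putative ray probes. If it is meristem-high and photosynthesis-low, it remains a possible origin regardless of ANT. An unclear cluster will be subdivided and given no direction until cambium-containing references exist.

Next, if equipment allows, we will sequence rays, vessels and fibers microdissected from the frozen segments, accepting matches where transcriptome-wide correlation and shared enriched genes agree.

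We will draw cell-type probes from those shared genes, choose meristem-initiation probes for any candidate origin, and score ray and axial staining separately.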